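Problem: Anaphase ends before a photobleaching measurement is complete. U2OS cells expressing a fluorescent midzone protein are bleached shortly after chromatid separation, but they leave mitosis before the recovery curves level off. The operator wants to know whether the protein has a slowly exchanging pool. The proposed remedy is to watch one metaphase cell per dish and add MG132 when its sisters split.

Action: Use the remedy as proposed. Dosing at separation fails when the drug acts so slowly that cyclin B is gone before the proteasome is blocked. This happens in Drosophila S2 cells, where many metaphases must be treated together and those separating about 30–60 minutes later retained. U2OS is a human line in which the drug acts quickly enough for addition at onset.

Have the solution ready beside the microscope and image frequently. At the first sign of separation, bring the dish to 20 µM MG132, note the time and leave the drug in. Addition 1–2 minutes earlier also works, but a delay of 1–2 minutes misses the opportunity. If a cell exits, check your addition time first.

Confirm that the chromatids remain apart and condensed, with no new nuclei, well beyond the time of untreated exit. Use only recovery data collected before any spindle reorganisation, since each chromatid mass can build its own spindle. Cdk1 remains active during the hold, so compare the early recovery with your untreated curves.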